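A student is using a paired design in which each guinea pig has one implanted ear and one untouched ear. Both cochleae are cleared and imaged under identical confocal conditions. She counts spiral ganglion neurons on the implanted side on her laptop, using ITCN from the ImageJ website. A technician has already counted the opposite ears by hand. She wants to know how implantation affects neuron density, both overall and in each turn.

**1. What would a hasty comparison of the two sides get wrong?**

It could hide neuron loss or even suggest a gain. The ITCN version she downloaded reportedly offers no threshold control and works at 0.0, where weak peaks are probably mistaken for cells. It yields around 1.6 detections per manually counted neuron, so an ear that had lost over a third of its neurons could look intact. Pairing cannot cancel an error that affects only one side, and matching the size settings to the cells does not ensure agreement.

**2. How should she obtain comparable numbers?**

She should first inspect the dialog and treat a missing threshold field as 0.0. Next, she should obtain the version from the Center for Bio-Image Informatics at UC Santa Barbara and run both ears at 0.1. Starting settings at 10× are a 17 µm diameter and an 8.5 pixel minimum distance, adapted to her pixel size. She should trace Rosenthal's canal in about five mid-modiolar sections per region, reject any with electrode shadow, and compute 10,000 × count / area in µm². The untouched ears should average near 20, and a mean over 30 warrants another look at the threshold.

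If she cannot rerun the images, she can multiply only the laptop counts by 0.63 to approximate the whole-cochlea mean.

**3. What more does she need before drawing conclusions about individual turns?**

She needs a calibration for each turn, since the appropriate factor can be about a half in middle turns and nearer seven tenths at the base and apex. The general factor also has a narrow evidence base. A blinded observer should count a subset of the identical outlines, and she should divide the manual total by the automated total within each turn. Those ratios take precedence over 0.63. Her report should identify the plug-in's origin, its threshold and every factor applied.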